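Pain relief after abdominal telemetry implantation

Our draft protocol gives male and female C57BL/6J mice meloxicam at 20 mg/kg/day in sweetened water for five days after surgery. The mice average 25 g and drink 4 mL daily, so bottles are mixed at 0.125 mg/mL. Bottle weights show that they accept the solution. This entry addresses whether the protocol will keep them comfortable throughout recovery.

Do not adopt this draft. Revise it with the veterinarian as follows.

1. Calculate what survives the day, because mice drink mainly at night and bottle weights show only totals. Without intake, the fraction remaining is 0.5^(hours ÷ half-life). Meloxicam's 2.3-hour half-life leaves 3% after twelve hours, so expect daytime levels below the estimated therapeutic range.
2. Change the drug instead of raising the concentration. Five days at this dose can already cause gut inflammation and serious illness, especially in females. Carprofen is better supported in water, but confirm its efficacy for this operation.
3. Cover surgery and early recovery separately. One 5 mg/kg subcutaneous meloxicam injection covers only about six hours, and frequent repeats risk toxicity.
4. Validate untested regimens in both sexes. Sample plasma at lights-on and lights-off, early and late in treatment, since mornings hide troughs. Examine stomach and small-intestine sections, since injured mice can look well.
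5. Include treated, unoperated mice, because drug effects can resemble pain.

The therapeutic range comes from dogs and cats, so daytime pain is plausible but unproven.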